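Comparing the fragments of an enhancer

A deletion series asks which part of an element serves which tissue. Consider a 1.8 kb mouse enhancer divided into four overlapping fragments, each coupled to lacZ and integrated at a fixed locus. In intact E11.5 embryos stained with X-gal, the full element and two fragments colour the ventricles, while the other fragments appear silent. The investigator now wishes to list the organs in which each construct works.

External inspection cannot exclude the liver from that list. Hepatic stain can escape notice in apparently straightforward embryos. The likely, though untested, reasons are the liver's natural colour and its place directly below the heart. All five constructs should therefore be sectioned. Larger series should begin with those active in heart or accessible in fetal liver.

After photography, embryos are embedded without xylene, which can dissolve the reaction product. They pass from 70% ethanol through 20-minute baths of 80%, 95% and 100% ethanol, the last three times, and then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Sections of 5 µm through both organs are examined without counterstain for signal, and with haematoxylin and eosin for tissue identity.

A positive liver has blue within its cells, which may be erythroblasts, on at least two sections. A nontransgenic embryo controls for background, and retained ventricular stain controls for processing. Two independent targeted embryos must agree. The final list gives positive/scorable counts and the method used, with unsectioned liver negatives marked "not detected in whole mount".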